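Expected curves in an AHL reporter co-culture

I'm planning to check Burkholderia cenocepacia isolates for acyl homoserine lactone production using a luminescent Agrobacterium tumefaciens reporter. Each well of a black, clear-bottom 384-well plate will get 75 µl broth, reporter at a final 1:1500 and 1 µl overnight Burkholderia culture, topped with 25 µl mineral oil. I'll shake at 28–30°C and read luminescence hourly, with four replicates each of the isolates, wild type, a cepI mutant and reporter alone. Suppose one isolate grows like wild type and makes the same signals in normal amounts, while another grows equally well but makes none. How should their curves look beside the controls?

The light from each well depends on how much signal is present, how many reporter cells there are and how well they can luminesce. A small well under oil may limit oxygen, which both growth and luciferase need. That could alter peak height and timing relative to a 96-well plate, but all my comparisons share the same format. Mineral oil also passes oxygen, and my isolates grow like wild type, so their demand should be similar. Erasing the contrast would take nearly complete suppression of light, which is unlikely and would be obvious in the wild-type wells.

The cancellation is less complete for reporter alone. Burkholderia starts at about 1:75, against 1:1500 for the reporter, so it will compete for nutrients and oxygen. Reporter alone could consequently have a different background, making the cepI mutant my better negative control. That mutant might retain a little signal if its strain carries a second synthase such as CciI, but this should be well below wild type.

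The inoculum also carries over some AHL, diluted about 75-fold. This may bring the rise forward, but it does so equally for wild type and the matching isolate, and adds nothing for the nonproducer.

I expect the producing isolate to track wild type, rising well above background over several hours, then levelling off or falling as the culture becomes crowded. The nonproducer should stay low, near or slightly below the cepI mutant and broadly like reporter alone. The plan should distinguish them clearly.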